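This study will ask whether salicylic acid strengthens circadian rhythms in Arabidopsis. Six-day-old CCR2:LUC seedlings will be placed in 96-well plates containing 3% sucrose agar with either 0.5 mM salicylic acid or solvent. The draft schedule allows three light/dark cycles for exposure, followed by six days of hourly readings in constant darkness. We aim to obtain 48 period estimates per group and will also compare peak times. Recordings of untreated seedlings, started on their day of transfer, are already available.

The exposure period is also three extra cycles in the wells, which can itself damp rhythms in darkness, scatter periods and delay phase by about an hour per cycle. Salicylic acid can limit this decline, so a simple comparison with solvent could mistake preserved rhythms for stronger, earlier ones.

1. We will first record solvent controls after zero, one, two and three cycles in wells, scheduling transfers so that all are the same age at recording. The existing recordings cannot replace these controls because they differ in both age and time in wells.

2. We will adopt the shortest stay that allows treatment and apply it equally to both groups. Entrainment will otherwise be completed on growth plates. An age-matched reference group will be transferred late in the final light period, and all recordings will begin that dusk.

3. We will load the target number divided by the fraction fitted in the pilot. If a quarter fail, 48 estimates will require 64 seedlings.

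4. Every trace will be fitted from 24 to 120 hours by FFT nonlinear least squares. Phase will come from the second circadian peak, and precision from the standard deviation of period.

5. We will report the percentage of failed fits and assign each failure a relative amplitude error (RAE) of 1. Our main outcome will be (sum of fitted RAEs + number of failures) / total seedlings, with higher values indicating weaker rhythms. Averaging only successful fits would conceal the worst deterioration.

6. We will examine these measures and trace damping against days in wells. If solvent controls decline while treated seedlings resemble the reference, we will conclude that the benefit may partly reflect prevention of that decline.

Period will be reported separately because salicylic acid can shorten it. The pilot is necessary because evidence for the decline comes from one laboratory, and confinement has not been clearly separated from age.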